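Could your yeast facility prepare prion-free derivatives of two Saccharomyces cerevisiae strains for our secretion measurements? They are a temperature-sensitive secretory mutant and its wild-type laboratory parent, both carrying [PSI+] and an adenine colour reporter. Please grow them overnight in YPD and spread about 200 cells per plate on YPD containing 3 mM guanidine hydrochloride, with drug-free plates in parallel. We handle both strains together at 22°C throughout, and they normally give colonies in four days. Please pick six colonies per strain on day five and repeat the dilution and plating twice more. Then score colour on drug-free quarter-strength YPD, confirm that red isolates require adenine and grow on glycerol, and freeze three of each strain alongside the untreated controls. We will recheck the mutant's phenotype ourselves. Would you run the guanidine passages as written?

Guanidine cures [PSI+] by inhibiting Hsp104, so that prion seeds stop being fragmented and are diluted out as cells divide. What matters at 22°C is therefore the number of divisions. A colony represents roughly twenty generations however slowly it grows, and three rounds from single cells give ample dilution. Getting those colonies is the difficulty. Nothing in your protocol would suggest it, but guanidine has been found experimentally to be much more inhibitory in the cold. A dose of 3 mM that is nearly harmless at 30°C can delay or stop even wild-type colonies at about 22°C, and dilute platings fare worse than streaks. This is a qualitative observation in a few laboratory strains, with no settled mechanism, so I cannot say how badly yours would suffer. Their usual four-day growth without drug does not show that five days with it will be enough.

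We would not start the passages as written. We would first spread about 200 cells of each strain on YPD with 0, 0.5, 1, 2 and 3 mM guanidine at 22°C, recording colony number and size on day five and incubating longer to separate delay from failure. Because a tolerated dose may be too weak to cure, we would then score colour on drug-free quarter-strength YPD.

We will set the dose and picking day from whichever condition allows both growth and curing. Should none qualify, we will cure by transient Hsp104 overexpression, then verify and freeze your isolates as you asked.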